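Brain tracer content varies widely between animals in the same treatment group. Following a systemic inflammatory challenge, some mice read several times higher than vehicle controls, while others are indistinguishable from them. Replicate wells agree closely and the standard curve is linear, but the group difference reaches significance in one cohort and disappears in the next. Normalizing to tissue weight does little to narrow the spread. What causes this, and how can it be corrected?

The likeliest cause is real variation in the inflammatory response, since a challenge near the threshold for leakage opens the barrier in only some mice. Misplaced i.p. injections add nonresponders, and dosing at different times of day can shift whole cohorts. Unequal tracer exposure and incomplete perfusion come next.

Plot brain tracer against weight loss and plasma tracer. Low readers that lost no weight suggest a failed challenge. High readers with high plasma levels suggest slowed renal clearance, while pink brains indicate retained blood.

If using LPS, repeat a moderate dose from one lot, since raising a single dose risks deaths. In C57BL/6 mice, try 2 mg/kg i.p. one hour after lights-off on two consecutive days, measuring fluorescein uptake 24 hours after the second. Results vary between labs, so pilot for leak and tolerability. Standardize circulation time and perfusion, and report brain/plasma ratios. Balance treatments across cages, set exclusions beforehand, and analyze the cohorts together with cohort as a blocking factor.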